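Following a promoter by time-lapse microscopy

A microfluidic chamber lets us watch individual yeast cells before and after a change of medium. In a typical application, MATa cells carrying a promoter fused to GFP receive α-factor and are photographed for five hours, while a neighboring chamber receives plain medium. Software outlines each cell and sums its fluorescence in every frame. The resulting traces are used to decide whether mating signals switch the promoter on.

Image constitutive control strains under the same treatment, with GFP driven by PGK1 and TDH3 promoters at the same locus in the same background. Pheromone can raise reporter protein per cell regardless of promoter, by about three- to fourfold in sensitized strains, so a climbing trace does not establish induction. This general boost grows with dose, requires Ste12, and persists in far1Δ cells.

At each time, subtract the signal of identically treated reporter-free cells to obtain F, and calculate R = F(treated)/F(untreated). The controls' R is the boost, B. An R/B near one means no detectable specific regulation. A value clearly above or below one, given the uncertainty in both terms, suggests induction or repression and calls for an mRNA measurement.

Check the result against cell size, keeping shmoos in the analysis. A microscope records no side scatter (SSC), so run parallel samples on a cytometer and calculate the fold change in F/SSC. Estimated cell volume is an unproven substitute. Trust either normalization only if it brings the controls near one, and report raw and corrected values together.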